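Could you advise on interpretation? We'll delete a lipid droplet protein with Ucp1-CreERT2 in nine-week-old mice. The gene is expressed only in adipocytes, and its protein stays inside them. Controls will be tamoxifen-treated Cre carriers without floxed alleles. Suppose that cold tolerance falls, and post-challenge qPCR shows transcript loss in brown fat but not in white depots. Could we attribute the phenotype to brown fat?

You're using one promoter to assign a whole-animal effect, which can go wrong when unexamined cells share its activity. This driver can recombine in a few choroid plexus cells despite normal target mRNA in hypothalamus and striatum. That is why specificity reports name the site, and why reporter surveys normally precede PCR.

For such cells to cause your phenotype, however, they must have been using the gene. Yours is confined to adipocytes, so deleting it in the plexus removes no product, and you're already checking white fat. Go ahead with the planned qPCR and controls. That result would support attributing the cold intolerance to loss in brown fat.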